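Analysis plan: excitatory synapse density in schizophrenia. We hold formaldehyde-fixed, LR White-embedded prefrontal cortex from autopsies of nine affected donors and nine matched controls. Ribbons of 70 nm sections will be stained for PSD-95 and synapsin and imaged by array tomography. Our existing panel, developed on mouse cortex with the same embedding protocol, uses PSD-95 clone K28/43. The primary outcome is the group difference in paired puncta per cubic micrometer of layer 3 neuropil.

The natural first choice would be to carry over the mouse panel and allow for dimmer staining. However, K28/43 can lose almost all specific labeling in autopsy cortex despite identical processing, leaving counts in both groups meaningless. We will therefore select the clone on study tissue before counting.

We will titrate K28/77 and its siblings K28/74 and K28/37 on serial sections from several donors per group, co-labeling with synapsin and an independent PSD-95 antibody. Acceptable puncta should generally span two or more sections, adjoin synapsin and avoid nuclei and inhibitory synapses. Lipofuscin will be excluded.

With synapses defined by the reference labeling, each candidate will be ranked on sensitivity (synapses detected per unit volume) and specificity (synapses detected divided by all its puncta). One clone will then be used for every donor. Any deficit must be reproduced with a second clone before we interpret it.

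Evidence for these clones in autopsy material is limited and qualitative. We will apply no correction factor, nor assume that our densities equal those of surgical tissue.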